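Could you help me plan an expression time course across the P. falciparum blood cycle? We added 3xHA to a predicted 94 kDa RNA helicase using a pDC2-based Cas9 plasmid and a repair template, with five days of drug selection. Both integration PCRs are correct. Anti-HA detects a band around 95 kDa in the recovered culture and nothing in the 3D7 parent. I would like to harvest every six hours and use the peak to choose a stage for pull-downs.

An anti-HA blot records every HA-bearing protein in the lysate, and your transfection may have introduced two. Common pDC2-type plasmids encode 3xHA-tagged Cas9, which can remain expressed after brief selection. It runs near 168 kDa and can give a presumed fragment near 95 kDa. Untransfected 3D7 lacks both, and integration PCR cannot identify a band, so your time course could end up following Cas9. Settle this before harvesting.

1. Read the plasmid map. If Cas9 has no HA tag, proceed to step 7.
2. Obtain a line expressing the same tagged Cas9 and no other HA protein, such as one edited at another locus. This is the essential control. It must show the 168 kDa band, or it cannot reveal fragments.
3. Load it beside stage-matched parent and helicase samples. Run the gel long enough to separate bands a few kilodaltons apart, and image the whole membrane.
4. Assign a band to the helicase only if both controls lack it. A band shared with the Cas9 control is probably Cas9-derived. A 168 kDa band in your line is a warning, although the helicase may also be present.
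5. Probe with anti-Cas9 and test for retained plasmid by PCR. The antibody may miss a fragment, so a blank at 95 kDa does not clear your band.
6. If the bands overlap, as they may at 94 kDa, use a helicase-specific antibody, another tag or a verified Cas9-free clone.
7. Synchronise, harvest every six hours, and quantify only the assigned band against a loading reference suitable for comparing stages. Choose the pull-down stage from that profile, remembering that anti-HA beads would also capture any HA-tagged Cas9.

The fragment's identity is inferred from limited evidence, and nobody should assume that cloning removes Cas9. Test the actual culture you will harvest.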